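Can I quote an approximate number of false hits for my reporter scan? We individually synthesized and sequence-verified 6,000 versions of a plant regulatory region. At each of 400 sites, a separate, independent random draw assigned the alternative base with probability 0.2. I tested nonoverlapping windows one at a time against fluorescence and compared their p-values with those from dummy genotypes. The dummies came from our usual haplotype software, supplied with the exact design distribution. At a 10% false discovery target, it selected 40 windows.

Yes, roughly four is a reasonable figure to quote.

There is a setting in which that multiplication misleads. In population sequencing, hidden Markov model knockoffs scored by marginal p-values can exceed the target, even with 50 states and common variants. The probable cause is that null windows are correlated with causal variants and the knockoffs reproduce those correlations too weakly. There you would favor sequential regression knockoffs and validate the generator together with the score.

Your alleles, however, were assigned independently at every site. There is no linkage to reproduce, and your software samples from the known design. Its fresh draws are therefore exact knockoffs. Chance correlations with causal sites are equally likely for a real null window and its dummy, so neither has an advantage.

Keep your generator and your selections, provided both versions were scored identically. Report 40 windows at a 10% target, with 0.1 × 40 = 4 as a rough false count. The guarantee bounds the average false fraction over repeated experiments, so this particular list may contain more or fewer.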